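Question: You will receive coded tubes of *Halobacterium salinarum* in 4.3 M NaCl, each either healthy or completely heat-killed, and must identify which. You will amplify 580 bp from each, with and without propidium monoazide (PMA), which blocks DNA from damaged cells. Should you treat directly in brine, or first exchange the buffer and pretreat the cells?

Model answer: Unequal cell densities do not matter, because each tube supplies its own reference.

The dye must cross an envelope, and reagents underreport whatever they struggle to reach. Antibodies on intact T cells, for instance, miss receptor stored inside. In *Halobacterium*, the protein S-layer probably limits entry and salt weakens PMA, leaving about 3% of killed cells apparently alive.

That would matter if rare survivors were sought, but these tubes are either healthy or wholly dead. Healthy cells will shift by about zero cycles and killed cells by about five, a roughly thirtyfold difference that qPCR easily resolves. Treat directly in brine, illuminate, amplify both portions, and assign each tube to the nearer value.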